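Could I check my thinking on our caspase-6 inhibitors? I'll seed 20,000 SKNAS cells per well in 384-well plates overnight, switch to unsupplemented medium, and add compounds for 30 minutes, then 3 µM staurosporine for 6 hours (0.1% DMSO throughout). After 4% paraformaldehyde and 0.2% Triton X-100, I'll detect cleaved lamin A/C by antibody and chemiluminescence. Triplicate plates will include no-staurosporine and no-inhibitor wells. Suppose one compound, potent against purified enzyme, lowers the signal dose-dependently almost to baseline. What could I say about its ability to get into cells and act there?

I first ask what this kind of fixed-cell assay relies on. It needs adherent cells that contain the substrate, activate the protease and stay on the plate. Lamin A/C is scarce in some neural cells, but SKNAS is an adherent line, and a clear staurosporine signal over baseline would itself show that enough lamin is present and being cut. The cleavage also happens before fixation, and Triton comes afterwards, so compound left outside cannot create inhibition by reaching the enzyme during processing.

Attachment is less assured, because apoptotic cells in unsupplemented medium can wash away. The no-inhibitor wells undergo the same handling, however, so the compound would have to cause nearly complete additional loss, or kill cells before they cleave lamin, to mimic this result. That is possible for a frankly toxic compound, but less likely than inhibition for one already potent against the enzyme. A nuclear stain or a look at the wells would settle it.

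I also wonder whether the compound could act upstream. Cleavage at the caspase-6 site of lamin A/C is a good reporter of that enzyme, but caspase-6 activation depends on other caspases, notably caspase-3. A compound that cross-inhibits them could lower the signal too. This limits a claim of selectivity, although it would still require getting into cells.

I would conclude that, with the cells still present, the compound enters SKNAS cells and suppresses caspase-6-dependent lamin cleavage, most plausibly by inhibiting caspase-6 itself. Your reasoning holds. The dose response gives cellular potency under these serum-free conditions, rather than a permeability rate, and showing that caspase-3 activity is spared would strengthen the case for direct, selective action.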